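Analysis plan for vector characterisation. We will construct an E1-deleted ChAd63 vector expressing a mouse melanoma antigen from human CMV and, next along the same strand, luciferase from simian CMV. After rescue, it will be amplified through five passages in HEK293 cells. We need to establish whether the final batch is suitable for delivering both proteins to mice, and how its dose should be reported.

Measurements on the final batch will reflect whichever genomes prevail during amplification. In ChAd63, a gene flanked by human and simian CMV promoters can all but vanish by passage three, probably because even about 61% identity allows recombination. A particle titre includes those deleted genomes and cannot establish suitability.

We will therefore cut purified passage-five DNA and parental plasmid with enzymes that excise the antigen gene, and run them in adjacent lanes. A diminished antigen band with additional fragments will count as rearrangement. Agreement will exclude major loss only.

Digital PCR will give the retained fraction, calculated as (antigen/backbone in virus) divided by (antigen/backbone in plasmid). We will report total genomes and antigen-bearing genomes per dose. Any deletion junction will be sequenced. A hybrid promoter will confirm promoter recombination, while other breakpoints will mean that a promoter swap may not help.

Given the risk, we will prepare single-cassette antigen and luciferase vectors in parallel. If the tandem batch has rearranged, we will reject it and titrate a mixture of those two.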